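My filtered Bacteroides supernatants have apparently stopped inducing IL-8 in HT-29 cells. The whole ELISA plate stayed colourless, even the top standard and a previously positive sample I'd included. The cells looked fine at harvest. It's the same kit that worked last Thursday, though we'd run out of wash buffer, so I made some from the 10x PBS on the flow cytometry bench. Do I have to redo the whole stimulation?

Probably not, provided you have supernatant left. A blank top standard means the ELISA failed, and my bet is sodium azide in the flow bench PBS, which inhibits HRP.

- Check the label or ask its owner, then make azide-free PBS with 0.05% Tween 20, confirming it's 1x.
- Add a little working HRP conjugate, diluted in clean buffer, to TMB. It should quickly turn blue. If not, swap in fresh conjugate and TMB one at a time.
- If that works and the PBS was azide-free, suspect omitted or misdiluted detection antibody or conjugate.

Run a fresh strip with standards and your known positive before thawing samples. If it stays blank, replace the kit. If supernatant is short, stimulated HT-29 samples usually tolerate a fivefold dilution.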